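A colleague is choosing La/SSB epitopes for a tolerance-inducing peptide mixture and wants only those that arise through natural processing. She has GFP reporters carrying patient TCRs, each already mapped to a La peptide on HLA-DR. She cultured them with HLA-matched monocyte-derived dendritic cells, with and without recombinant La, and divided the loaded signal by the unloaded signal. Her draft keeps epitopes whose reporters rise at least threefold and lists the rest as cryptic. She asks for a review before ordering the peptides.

Before dropping any epitope, test the unloaded dendritic cells with an HLA-DR-blocking antibody and its isotype, each at 10 µg/mL. Dendritic cells make La and may already display its peptides. A truly autoreactive reporter could therefore fire in both of her conditions, giving a ratio near one and excluding exactly the kind of epitope she wants.

I would repeat the assay this way.

1. Add monocytes or blood mononuclear cells from the same donor. They are less sensitive, but a lower baseline may reveal dependence on added La.
2. Preincubate La for an hour with purified, high-titer anti-La patient IgG. Start at final concentrations of 2 µg/mL protein and 20 µg/mL IgG, and titrate at that ratio.
3. Include reporter alone, unloaded presenters, free La, patient IgG alone, La with healthy IgG, complexes, cognate peptide and an irrelevant TCR. Apply blocker and isotype to both unloaded and complex-loaded presenters.
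4. Load dendritic cells during overnight LPS maturation. Culture 50,000 reporters overnight with 50,000 dendritic cells or monocytes, or 300,000 mononuclear cells.
5. For each TCR and presenter, calculate loaded minus unloaded, and unloaded with isotype minus unloaded with blocker, in percent GFP-positive cells. Base cutoffs on replicate variation and the irrelevant TCR.

A blockable gain after loading qualifies an epitope. A high, blockable baseline keeps it in contention, with its response to added La judged on the quieter presenters. GFP without presenters suggests tonic activity. A peptide-only response suggests poor processing only when baselines are low and the same complexes activate another reporter.

How often endogenous display interferes is unknown, and blockade cannot exclude alloreactivity or another peptide. Before attributing a baseline to cellular La, she should test donors sharing only the restricting allele and knock down La in the presenters. The order should wait for the revised shortlist.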